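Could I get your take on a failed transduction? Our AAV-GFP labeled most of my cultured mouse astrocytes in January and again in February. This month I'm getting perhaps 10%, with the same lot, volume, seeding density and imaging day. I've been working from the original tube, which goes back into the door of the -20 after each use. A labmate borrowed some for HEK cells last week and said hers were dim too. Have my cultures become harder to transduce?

Your cultures are probably fine, and the virus has most likely lost infectivity. Repeated freezing and thawing, plus temperature swings in a -20 door, are hard on AAV. Your labmate's dim HEK cells point the same way, provided that serotype normally works for her.

I'd get an unopened aliquot stored at -80, or order more, and compare it with the old tube on the same astrocyte prep. Match the nominal genome copies per cell, try your usual dose and threefold either side, and image on your usual day with identical settings.

- If fresh virus works and the old tube doesn't, retire the old tube.
- If both are poor on astrocytes but fresh virus works in a parallel HEK well, check culture age, serum lot and mycoplasma.
- If everything is dim, check the microscope with a known fluorescent sample.

Don't rely on a qPCR titer to clear the old stock, because it also counts genomes in particles that no longer infect. A higher dose might get you through a pilot, but I wouldn't compare those results with January's.

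When the replacement arrives, thaw it once on ice, divide it into single-use aliquots in low-binding tubes and store them at the back of the -80. A thawed aliquot generally keeps for a week or two at 4°C, so leftovers needn't be refrozen.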